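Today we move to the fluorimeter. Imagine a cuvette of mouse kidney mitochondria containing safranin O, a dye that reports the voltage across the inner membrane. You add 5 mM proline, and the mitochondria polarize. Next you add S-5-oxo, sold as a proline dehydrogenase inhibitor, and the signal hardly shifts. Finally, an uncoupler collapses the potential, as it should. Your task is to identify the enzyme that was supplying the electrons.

Many of you will have crossed proline dehydrogenase off. Put it back, because S-5-oxo acts differently in different tissues. At 10 mM it curbs proline respiration in mouse liver mitochondria, but kidney mitochondria carry on at practically the same rate. While electrons flow, protons are pumped, so your dye inherits the same blind spot, although it may catch a weak effect that an oxygen electrode misses.

Reach instead for the older compound, tetrahydro-2-furoic acid, or THFA, which works in both organs. Keep proline fixed at 5 mM, leave out other fuels, and try 2, 5 and 10 mM THFA, watching for loss of polarization. In separate cuvettes, trace the electron path. The potential should survive rotenone and atpenin A5, which block complexes I and II, and disappear with myxothiazol, which blocks complex III. That pattern, plus a response to THFA, lets you credit proline dehydrogenase despite the failure of S-5-oxo.

Why do the organs differ? We do not know, and the evidence comes from a single laboratory, so run liver alongside kidney and check both compounds yourselves.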